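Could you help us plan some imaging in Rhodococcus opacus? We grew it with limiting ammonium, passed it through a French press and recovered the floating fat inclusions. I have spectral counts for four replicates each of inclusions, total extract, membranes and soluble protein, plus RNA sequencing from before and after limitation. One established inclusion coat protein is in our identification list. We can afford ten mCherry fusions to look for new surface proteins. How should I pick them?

Spend most of those fusions on the most abundant plausible proteins in the inclusion fraction. Demanding enrichment can lose real ones, since a true coat protein may show none against any control. Debris may dilute its share of the floating layer while shed coat raises its share elsewhere, although that explanation is unproven.

1. Stain the preparation for intact inclusions and confirm that your established coat protein is plentiful. If both hold, proceed even if its ratios are near one. Do not derive a threshold from those ratios.
2. Keep identifications supported by at least two peptides and found in all four inclusion samples.
3. Within each sample, divide every count by the protein's length, then divide by the total of these values. Average the replicates to get abundance.
4. Divide inclusion abundance by total, membrane and soluble abundance separately. Flag absences instead of dividing by zero.
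5. Accept the top 10% by abundance with no further condition. Also accept anything exclusive to inclusions, enriched more than tenfold against any control, induced more than fivefold, or homologous to a lipid-related protein.
6. Put aside clear contaminants, such as ribosomal subunits, sort by abundance and fill most slots from the top.
7. Where abundances are close, choose the protein enriched against all three controls. Still give two or three slots to abundant, unenriched proteins, particularly any resembling coat proteins.
8. Leave scarce proteins low however strongly their transcripts rise. Do not insist on a hydrophobic anchor, because real surface proteins can lack one.
9. Image each fusion with a green neutral lipid stain. Expect fewer than half to colocalize. If you use another host, a negative could reflect a missing binding partner.

These cutoffs are starting points borrowed from limited algal work, so let your imaging tell you whether they transfer. If cleaner preparations strongly enrich known coat proteins, enrichment may deserve more say.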